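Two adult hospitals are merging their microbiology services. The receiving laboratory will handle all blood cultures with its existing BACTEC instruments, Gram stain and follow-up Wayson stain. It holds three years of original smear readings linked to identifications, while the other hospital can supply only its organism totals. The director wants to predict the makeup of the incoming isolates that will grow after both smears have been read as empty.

Suppose N isolates arrive, of which a fraction p belongs to a given group. Gram staining misses a fraction a of that group, and Wayson misses a fraction b of those already missed. The number left unseen is Npab. Dividing by the total across groups cancels N:

Share of unseen isolates = pab / Σ(pab).

This reduces to the ordinary prevalence p only if ab is equal across groups. It is far from equal, being tiny for staphylococci and much larger for yeasts. A group ten times rarer but missed fifty times as often would contribute five times as many unseen isolates.

To estimate the terms, count each group's initial Gram detections (G), Wayson-only detections (W) and double misses (M) at the receiving laboratory, excluding controls and separating Candida albicans. Then a = (W+M)/(G+W+M) and b = M/(W+M), so ab = M/(G+W+M). Take p from the incoming hospital's totals.

Yeasts, mostly C. albicans, may well come to about half, though that expectation has limited support. The calculation assumes that miss rates carry over between hospitals, so check it against subcultures after the merger.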